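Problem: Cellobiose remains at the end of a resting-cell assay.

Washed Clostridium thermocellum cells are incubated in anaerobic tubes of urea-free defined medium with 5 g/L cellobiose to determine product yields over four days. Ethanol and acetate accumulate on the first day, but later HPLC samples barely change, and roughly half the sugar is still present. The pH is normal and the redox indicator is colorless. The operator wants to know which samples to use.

Likely cause: Withholding nitrogen impairs fermentation as well as growth. Ammonium may be needed to activate pyruvate phosphate dikinase and malic enzyme, although this explanation for the stall is unproven. The early samples may serve as a short assay, but a multiday measurement needs repeating.

Remedy: Put the urea back and restrict sulfur. Prepare medium with no sodium sulfate and with 0.01 g/L cysteine in place of 0.1 g/L. Remove oxygen thoroughly, then add anaerobically washed cells to an OD600 of 0.6 to 0.7. They should double about once. Use only samples from the plateau onward.

Calculation: Subtract half the moles of glucose released from the moles of cellobiose consumed, and base all yields and rates on the remainder. Include lactate, which becomes a major product. List rates interval by interval, as they decline, particularly at 55 °C.

Verification: The duration of activity is not established for every medium, so confirm that sugar still falls after 24 hours. If growth continues well beyond one doubling, look for carryover, sulfide or bulk magnesium sulfate.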